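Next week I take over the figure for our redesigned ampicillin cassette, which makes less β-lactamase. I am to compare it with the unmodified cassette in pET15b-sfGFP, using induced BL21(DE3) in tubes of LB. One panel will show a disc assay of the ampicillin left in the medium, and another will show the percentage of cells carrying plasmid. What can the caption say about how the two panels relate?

Side by side, those panels will suggest that lingering ampicillin holds the plasmid in. Yet in this system the redesign helps equally without ampicillin. Six hours into induction, I should expect nearly full retention against about half for the old cassette, whichever broth I use. The figure therefore needs both constructs induced in drug-free LB too.

I will run all four combinations with uninduced partners, induce at two hours, and plate six hours later and the next day. For broth and plates containing ampicillin, I will use 100 µg/mL for the old cassette and 20 µg/mL for ours, after checking that empty cells die and carriers plate fully. Each bar will be selective colonies over plain colonies, and I will compare new minus old across the two broths.

A smaller protein burden might explain the benefit, but that is unproven and stays out of the caption. Provided the gaps match, I will write that the cassette delays loss independently of selection in these cultures, and describe the disc assay separately.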